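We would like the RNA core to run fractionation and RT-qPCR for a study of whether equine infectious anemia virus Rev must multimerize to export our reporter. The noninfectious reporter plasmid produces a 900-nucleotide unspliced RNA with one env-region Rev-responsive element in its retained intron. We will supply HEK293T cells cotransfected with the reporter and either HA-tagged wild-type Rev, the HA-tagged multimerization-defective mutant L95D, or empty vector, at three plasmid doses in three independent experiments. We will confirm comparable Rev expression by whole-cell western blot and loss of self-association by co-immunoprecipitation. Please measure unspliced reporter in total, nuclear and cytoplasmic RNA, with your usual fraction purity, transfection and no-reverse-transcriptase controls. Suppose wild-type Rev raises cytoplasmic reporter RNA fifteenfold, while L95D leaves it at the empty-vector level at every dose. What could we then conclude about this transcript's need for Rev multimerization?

Cytoplasmic reporter RNA is the end product of several steps. Rev has to fold, enter the nucleus, bind the response element, assemble and recruit CRM1, and failure at any of them would give me the same empty-vector value. So I have to ask whether L95D removes only self-association.

I am not much worried about the measurement itself. The no-reverse-transcriptase controls cover plasmid DNA, the fraction markers cover nuclear leakage, and the total and nuclear measurements would show whether the transcript was simply missing. A fifteenfold response leaves ample room to see partial activity, while three doses and comparable western signals make a shortage of protein unlikely.

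However, a whole-cell western looks the same whether Rev is nuclear, stranded in the cytoplasm or misfolded. Replacing leucine with aspartate puts a charge into what is probably a hydrophobic contact, which could disturb the fold that presents the RNA-binding residues as readily as an interface between subunits. The co-immunoprecipitation would not distinguish these, because a misfolded protein also loses its partners. If RNA helps bridge Rev molecules in the lysate, loss of RNA binding could even appear as loss of self-association. All your results could therefore come from a mutant that never occupies the element. Residue 95 lies outside the export signal, so direct damage to that signal concerns me less.

From the proposed result, I would be confident that the reporter depends on Rev and that L95D abolishes its export activity. A need for multimerization would be plausible but unproven.

I would go ahead with the fractionation and make the stronger claim depend on two additions. We should save protein from each fraction for an HA blot to see whether L95D reaches the nucleus, and you should compare purified mutant and wild-type Rev for direct binding to this element. If the mutant enters the nucleus and binds with similar affinity but fails to build larger complexes, a multimerization requirement is well supported. If entry or binding fails, this mutant cannot answer the question.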